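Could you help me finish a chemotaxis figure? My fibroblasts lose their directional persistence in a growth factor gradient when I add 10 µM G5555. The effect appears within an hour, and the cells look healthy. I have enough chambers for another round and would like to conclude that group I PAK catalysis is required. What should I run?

The natural next move is a lower dose, backed by a kinase-dead mutant. Both can reproduce your defect misleadingly, because inactive PAK still binds its partners and, in fibroblasts, seems to build up as a scaffold that overdrives PI3K. Spend your chambers on PI3K co-inhibition.

1. Check your own cells, since labs disagree and some cancer lines lose phospho-AKT instead. Measure phospho-AKT/total AKT, spreading and cortactin rings (100 or more cells per replicate) against vehicle. Proceed even if phospho-AKT drops.
2. Pretreat for an hour with vehicle, G5555, 10 µM LY294002 or both. Track each with and without the gradient for equal times.
3. Divide net displacement by path length, then subtract each treatment's no-gradient value from its gradient value.
4. Confirm that LY294002 alone spares this response, or the test is uninformative. Verify that the combination suppresses excess signalling and keeps PAK inhibited.

If the response returns, it can run without PAK catalysis when PI3K is inhibited. If it stays below that with LY294002 alone, your claim gains support, though not proof.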